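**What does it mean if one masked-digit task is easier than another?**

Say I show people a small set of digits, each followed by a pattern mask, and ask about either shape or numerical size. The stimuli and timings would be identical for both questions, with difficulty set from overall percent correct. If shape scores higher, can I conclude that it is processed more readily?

**Best answer:** Not yet. Masks can hide digits unequally. With superimposed O, T and X, 1 and 7 suffer more than 3 and 9, and the judgement grouping them typically wins. Guessing is the likely cause, though shape may need less information.

Add present/absent trials and vary the interval. Fit accuracy as s + (1−s)g, with visibility s following one curve per digit across tasks, and correct-guess probability g set by each task's guessing rate. Compare this against one curve per task. If the digit model's AICc is over 10 lower, no processing difference is required. Otherwise, call the gap unexplained.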